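Staining brain sections from Alzheimer's model mice is meant to reveal the shape and composition of amyloid plaques. After paraformaldehyde fixation and formic acid treatment, however, one amyloid peptide can look smeared while another barely changes. Possibly the plaques are too weakly fixed to withstand processing.

X-ray scattering is used to measure repeating structures in muscle. After embedding in Technovit 9100 resin, the filament lattice persists at reduced spacing, whereas the signal from tough collagen vanishes. The mechanism is unknown, but the pattern is shared: components of one specimen respond differently, and intuition may not tell us how.

**Worked case**

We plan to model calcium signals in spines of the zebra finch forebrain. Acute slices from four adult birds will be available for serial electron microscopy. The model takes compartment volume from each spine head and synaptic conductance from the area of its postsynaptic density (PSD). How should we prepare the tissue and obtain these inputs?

The model needs true dimensions for two different materials, and fixatives and solvents can draw water from one while hardly altering the other. The head may be the vulnerable component, like the smeared peptide, and the PSD the stable one.

That can happen in immersion-fixed, conventionally dehydrated mouse cortical slices, where heads can lose nearly half their volume with PSDs unchanged. A given calcium influx then produces a modelled concentration change about 1.8 times too large. Results are mixed across laboratories, and in finches this is only a suspicion.

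To settle it, divide each bird's tissue between chemical processing and high-pressure freezing with freeze-substitution, freezing within minutes of dissection. Match region, resin and orientation, and measure about 300 random profiles per condition. Find the multiplier k that best aligns fixed head areas with frozen ones. Assuming equal shrinkage in all directions, multiply diameters by √k and volumes by its cube. Compare PSD lengths separately. Begin with the mouse values of ×1.22 for head diameter, ×1.81 for head volume and ×1 for PSDs, and replace each with its finch estimate.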